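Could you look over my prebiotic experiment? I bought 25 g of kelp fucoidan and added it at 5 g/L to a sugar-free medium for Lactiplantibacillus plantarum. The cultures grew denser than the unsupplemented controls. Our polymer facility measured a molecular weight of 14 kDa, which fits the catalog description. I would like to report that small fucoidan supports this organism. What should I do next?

A quick write-up could credit fucoidan with growth fueled by mannitol or glucose. A purchased powder can lack detectable fucoidan and still return a believable molecular weight, so test yours as received.

First, look for the infrared sulfate band at 1210–1260 cm⁻¹. Absorption at 1000–1100 cm⁻¹ settles nothing, since mannitol absorbs there too.

Next, hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours, then dry, redissolve and filter. Run anion-exchange chromatography with pulsed amperometric detection against fucose, glucose, mannitol and uronic acid standards. Fucose should be a major component per gram of powder. Include an unhydrolyzed aliquot to reveal free sugars your bacteria might eat.

Then obtain carbon and sulfur by combustion. Estimate sulfates per sugar as 2.25 × (%S/%C), assuming six-carbon residues and that all sulfur is bound sulfate.

All three results should agree. If fucose or sulfate is missing, replace the lot, because dialysis cannot recover an absent polymer. If other components dominate, call it a mixture. Meanwhile, write "sold as fucoidan, identity unverified," with the lot number and 5 g/L.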